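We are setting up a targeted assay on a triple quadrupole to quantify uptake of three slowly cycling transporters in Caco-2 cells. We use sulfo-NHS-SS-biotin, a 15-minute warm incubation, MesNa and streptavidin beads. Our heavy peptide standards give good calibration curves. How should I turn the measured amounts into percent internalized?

Even perfect calibration counts unstripped surface biotin as uptake. Measure warmed, stripped cells (W), never-warmed, stripped cells (C) and unstripped cells (T). For each peptide, percent uptake is approximately 100(W − C)/T.

If C is a substantial part of W, repeat with both stripped samples exposed, while intact, to 25–50 µg/mL free streptavidin for 30 minutes at 4 °C. Wash thoroughly before lysing, or internal biotin gets masked too. This may not work everywhere, as labs' results vary, so check that C approaches unlabeled cells while intracellular staining holds.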